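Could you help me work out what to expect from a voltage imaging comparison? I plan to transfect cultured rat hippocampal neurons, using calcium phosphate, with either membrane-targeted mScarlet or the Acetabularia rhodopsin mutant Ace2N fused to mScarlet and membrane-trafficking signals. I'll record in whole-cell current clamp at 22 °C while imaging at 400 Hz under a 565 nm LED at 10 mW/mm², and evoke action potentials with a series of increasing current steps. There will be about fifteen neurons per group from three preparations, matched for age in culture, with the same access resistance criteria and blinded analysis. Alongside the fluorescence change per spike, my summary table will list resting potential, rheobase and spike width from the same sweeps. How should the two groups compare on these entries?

Because your electrical measurements come from illuminated sweeps, the main question is whether the rhodopsin passes current under the LED. Wild-type Acetabularia rhodopsin is an outward proton pump that absorbs at 565 nm, and sustained pumping would hyperpolarize a neuron and raise its rheobase. In Ace2N, however, the proton-accepting aspartate is replaced by asparagine, which essentially removes steady pumping while preserving voltage sensitivity. Any brief transient at light onset should have little bearing on measurements under continuous illumination. The sensor's mobile charge should also add little to membrane capacitance at ordinary expression levels, and both groups share the transfection, light exposure and recording temperature.

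Optically, the constructs do differ. Depolarization increases the rhodopsin's absorption of energy from the attached mScarlet, quenching its emission within about a millisecond or so. Spikes at 22 °C are fairly broad, so 400 Hz imaging will register them, although the 2.5 ms frames will blunt their peaks. Membrane-targeted mScarlet has no voltage-sensing partner.

Expect a fluorescence dip of roughly a few percent per spike with Ace2N-mScarlet and essentially none with mScarlet alone. Resting potential, rheobase and spike width should match between groups within cell-to-cell scatter. As rough guides, both should rest near −60 to −70 mV, begin firing at tens of picoamperes to about 200 pA, and have spike half-widths of around 2 to 3 ms, depending on their age in culture.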